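Complementation is meant to reveal which residues an enzyme needs: you mutate one and ask whether cells still grow. But E. coli needs so little biotin that a crippled biotin-synthesis enzyme, overproduced, can supply enough. Its catalytic serine then looks dispensable. A yes-or-no test with a low threshold scores a remnant as full activity.

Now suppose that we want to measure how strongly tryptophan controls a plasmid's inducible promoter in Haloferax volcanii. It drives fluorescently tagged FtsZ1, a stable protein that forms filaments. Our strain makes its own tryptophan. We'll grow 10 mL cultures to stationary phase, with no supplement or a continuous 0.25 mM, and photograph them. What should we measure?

Notice that withholding inducer may also leave a remnant, enough to pass an easy test. Promoter leak replaces the crippled enzyme, and having a spot replaces growth, since a little assembled protein is probably visible. Count positive cells, and you could conclude that tryptophan does nothing.

Unlike growth on a streak plate, though, our images also report amounts. Foci are about equally common in both cultures, but uninduced ones are multiple, small and, as a rough estimate, ten times dimmer. So measure number, size and intensity at shared, unsaturated settings, against plasmid-free cells. Then dilute and look at 6, 12 and 18 hours. Uninduced spots clear by about 12, giving your low baseline. The single bright foci of continuous induction often persist and are probably aggregates. If you see them, induce less or more briefly.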